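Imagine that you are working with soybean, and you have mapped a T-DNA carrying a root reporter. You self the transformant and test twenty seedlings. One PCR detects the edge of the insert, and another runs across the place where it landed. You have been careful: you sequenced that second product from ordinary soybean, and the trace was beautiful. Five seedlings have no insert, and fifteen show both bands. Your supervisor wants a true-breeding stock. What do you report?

Most of you would report fifteen hemizygotes. But a third of carriers should be homozygous, and two thirds to the fifteenth power is about one in four hundred.

Remember that much of the soybean genome is duplicated. Your beautiful trace came from a tube where the correct template was available to beat its relatives. Put a long insert into both copies, and the runner-up can win. It may even be the same size. Wild-type DNA will never show you that, and neither will water.

So here is the thing to remember: sequence the supposed wild-type band from the very plant you are calling.

Prepare by aligning your locus with its related copies. You want primer 3' ends on bases that differ, and more differences between the primers. Try both insert junctions too, and write down any that fails. Now compare each two-band seedling's read with those copies and with the genomic stretch of your junction product.

Does it match the target? That supports a hemizygote. Does it consistently match a relative? You probably have a homozygote. Build new primers with more 3' mismatches, farther apart if you must, and check that this plant loses the band while its hemizygous siblings keep theirs. Save its DNA as your negative control.

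And if all fifteen match the target? Then question the insertion. It may have come with a lethal deletion or rearrangement, although even a missing junction would not prove that. Choose another event, and do not count on Mendelian ratios from this one.

When a call really matters, self the plant and run the junction PCR on about sixteen unselected offspring. A normal hemizygote produces at least one negative ninety-nine times in a hundred, and a homozygote produces none. Do not substitute resistance if other inserts might be present.

You may skip the extra sequencing when the locus has no close copies, or when a proven homozygote already gives an empty lane under your conditions.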